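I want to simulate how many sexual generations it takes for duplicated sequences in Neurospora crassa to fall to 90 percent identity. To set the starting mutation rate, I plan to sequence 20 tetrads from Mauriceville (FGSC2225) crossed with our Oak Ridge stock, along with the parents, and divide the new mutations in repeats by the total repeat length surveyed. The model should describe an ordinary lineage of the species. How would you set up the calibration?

Your time scale depends first on whose repeats go into that fraction. Repeat-induced point mutation (RIP) drives the decay, and Mauriceville's native repeats receive very little of it, even in a cross with a proficient strain. Its whole genome gains roughly 5 mutations per cycle, where proficient genomes average roughly 135. Pooling would about halve your input rate and make early decay look about twice as slow.

Phase each new mutation to a parent using nearby polymorphisms, counting it once per tetrad. Then examine each parent's well-covered repeats for clusters of C-to-T or G-to-A changes. A lower total alone is compatible with proficiency, but almost no such changes across the tetrads means that genome should stay out of the calibration.

Assuming Oak Ridge shows the clusters and Mauriceville does not, the rate per base per cycle is the number of mutations in Oak Ridge repeats divided by (20 × callable Oak Ridge repeat length). Do not divide again by two. Report Mauriceville's value separately, and start the simulation from the Oak Ridge rate.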